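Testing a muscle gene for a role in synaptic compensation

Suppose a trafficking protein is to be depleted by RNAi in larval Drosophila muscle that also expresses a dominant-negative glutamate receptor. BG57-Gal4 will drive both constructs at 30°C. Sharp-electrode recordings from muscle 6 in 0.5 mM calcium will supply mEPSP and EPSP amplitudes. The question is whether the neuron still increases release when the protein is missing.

Two effects arise without any depletion. The driver alone lowers mEPSPs by about 35–40% and raises quantal content by about half. Also, compensation for the dominant negative, complete at 25°C, is lost at 30°C.

Rear wild type, heterozygous driver larvae with a neutral hairpin, transgene-only larvae and receptor-impaired larvae without knockdown beside the experimental group. Check the transgene-only and driver groups against wild type, then test the knockdown against the driver.

Calculate quantal content as mean EPSP divided by mean mEPSP, and inspect all three. When mEPSPs fall below the driver's, full compensation preserves the EPSP. Do not require a difference from both controls, since a failing junction can show wild-type quantal content.

Prefer 25°C if expression suffices, measuring the offset afresh, as it is established for BG57-Gal4 only at 30°C. Retest warm failures at 25°C with knockdown verified. Persistence argues against heat, while recovery could reflect cooling or weaker expression.

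Assign the protein a role only if the defect holds against the driver and receptor impairment alone is compensated at that temperature.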